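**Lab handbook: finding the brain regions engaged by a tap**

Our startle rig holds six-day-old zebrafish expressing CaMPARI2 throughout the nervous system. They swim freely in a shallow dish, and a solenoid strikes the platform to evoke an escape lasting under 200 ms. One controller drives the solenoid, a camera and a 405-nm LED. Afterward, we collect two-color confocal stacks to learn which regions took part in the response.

1. **Start a 250-ms light pulse 750 ms after each tap.** This choice matters most. Although the movement is over by 250 ms, lighting then gives fainter, less repeatable labeling than at 500-750 ms. Calcium buildup and slow switching of the indicator probably explain the wait.
2. **Verify the delay on this rig.** Findings vary among labs. Try 250, 500, 750 and 1,000 ms with about ten larvae each, and keep the onset that labels preselected regions strongly and consistently.
3. **Deliver about 100 pulses at a measured 1.1 W/cm².** A few long exposures make noisier maps.
4. **Leave about 45 s between taps.** This limits habituation, though some remains.
5. **For controls, end each pulse as the tap begins.** This matches light, stimulation and behavioral state. Compare escape rates, because larvae see the flash.
6. **Register the brains and report log2(R / median control R).** R is each region's red/green ratio, which adjusts for expression.
7. **Look for auditory and reticulospinal enrichment.** These regions should rank highly. If they don't, reconsider the onset before increasing the dose.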